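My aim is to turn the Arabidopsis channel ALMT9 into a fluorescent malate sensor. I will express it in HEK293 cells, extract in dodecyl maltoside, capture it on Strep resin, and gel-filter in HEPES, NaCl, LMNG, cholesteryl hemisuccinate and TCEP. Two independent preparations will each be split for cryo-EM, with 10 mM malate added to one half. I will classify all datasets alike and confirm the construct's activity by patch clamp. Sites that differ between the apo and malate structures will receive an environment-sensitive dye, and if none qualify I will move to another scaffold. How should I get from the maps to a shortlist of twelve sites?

My shortlist depends on the apo half being empty and free to respond. Malate from the cells should wash away during capture and gel filtration, since a channel is likely to hold its permeant ion weakly. Chloride and HEPES remain, though I expect them to be weak competitors. Cholesteryl hemisuccinate worries me more. It concentrates in the micelle around the protein and carries a succinate group resembling part of malate. It could lodge between helices and offer that carboxylate to the basic residues of the pore, or simply hold the channel in one state.

I don't know that it does, but it goes in before the split, so both halves could give the same occupied structure. Independent preparations and identical classification would reproduce that result faithfully. Patch clamp would still look fine, because those channels never meet the additive. I could therefore discard a usable scaffold because of my buffer. Inspecting the maps would not settle it, as a partly ordered sterol is hard to distinguish from lipid carried over from the cells.

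Since extraction and capture already happen without the additive, replacing it seems feasible, and the gel filtration profile should reveal any serious loss of stability. Mistaking classification noise for movement concerns me less, because I can require a change to appear in both preparations.

I will replace cholesteryl hemisuccinate with the uncharged detergent GDN in both preparations and keep the rest of the workflow. After aligning the models on their least mobile core, I will rank residues by changes in burial and neighbouring contacts, keeping those that recur and exceed the differences between replicates. The twelve will be the best that are accessible to dye, spread across the moving regions and clear of malate contacts and essential dimer packing. If none qualify, I will move on, reading that as evidence against malate-driven movement only if the apo pore is actually clear.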